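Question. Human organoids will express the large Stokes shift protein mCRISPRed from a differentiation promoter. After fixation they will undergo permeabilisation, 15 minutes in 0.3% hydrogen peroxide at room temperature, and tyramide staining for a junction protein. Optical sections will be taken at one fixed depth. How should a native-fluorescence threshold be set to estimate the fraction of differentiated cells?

Model answer. Dimming with depth is largely controlled by imaging at a single depth. The greater difficulty is that a cutoff will be applied to a signal already exposed to a reactive chemical. If such exposure weakens the signal, faint objects merge with background, and no choice of threshold recovers them. In this plan, peroxide could erase weakly expressing cells, so differentiation would be underestimated and would appear confined to strong expressers.

The usual low-dose block is unsafe for these reporters. It can quench LSSmScarlet proteins completely, including the acid-resistant and denaturant-resistant versions, and even the more tolerant mCRISPRed can lose about half its signal. The evidence is limited and the loss in fixed organoids is unknown, so doubling the readings is not a valid correction.

I would remove the block and stain the junctions with a far-red fluorophore-conjugated secondary. Imaging the same cells before and after at identical settings, alongside buffer-only organoids, should show whether dim cells persist. I would then set the threshold from reporter-negative organoids taken through that same peroxide-free protocol.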